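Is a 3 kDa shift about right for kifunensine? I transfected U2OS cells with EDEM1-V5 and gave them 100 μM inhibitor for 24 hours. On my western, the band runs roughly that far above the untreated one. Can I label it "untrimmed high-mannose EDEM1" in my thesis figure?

Size alone cannot justify that label. EDEM1 loses its signal sequence slowly, and an uncleaved one adds around 2–4 kDa, overlapping the mannose prediction. Limited evidence indicates that overexpressed EDEM1 stays shifted after long treatment even when deglycosylated.

Denature both samples and run each with and without complete PNGase F digestion, putting the digests next to each other. If the gap closes, you can attribute it to N-glycans. If any survives, mannose is not the whole explanation. Delayed signal cleavage is then a hypothesis to test by N-terminal mass spectrometry.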